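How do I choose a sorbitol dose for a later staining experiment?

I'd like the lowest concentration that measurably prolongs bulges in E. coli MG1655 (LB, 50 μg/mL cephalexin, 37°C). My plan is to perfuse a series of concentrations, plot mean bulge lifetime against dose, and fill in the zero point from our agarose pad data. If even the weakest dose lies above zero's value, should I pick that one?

Your zero point is the only one without flow. In this system, bulges survive longer on average under perfusion than on pads even without sorbitol, so an ineffective dose could appear to work.

Measure zero in the device, keeping the flow rate, cephalexin and medium switch identical. The extra survival likely comes from bulges that break free and stop growing, so try counting detachment as a separate outcome and show its fraction at each dose. Then choose the lowest concentration that reproducibly outlasts your perfused zero.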